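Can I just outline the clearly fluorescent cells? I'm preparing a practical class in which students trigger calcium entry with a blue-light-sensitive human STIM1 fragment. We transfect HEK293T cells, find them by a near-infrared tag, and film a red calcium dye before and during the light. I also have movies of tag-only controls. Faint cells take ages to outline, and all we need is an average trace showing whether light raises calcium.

Best answer: Picking the easily visible cells is standard, and its weakness is the assumption that plenty of actuator means a good response. STIM1 fragments have to work through the host's Orai channels. In at least one β-cell line, strongly expressing cells respond less than faint ones unless the matching channel is supplied too. That is worth remembering when you move to an unfamiliar host.

You are using HEK293T, though. Almost all expressing cells of that line respond to the fragment alone, and additional Orai1 brings no benefit. Your shortcut is fine for this purpose, and you can keep your plasmid.

Have everyone use the same tag threshold and choose cells before looking at the calcium movie. Subtract background, average the frames before illumination to get F0, and plot (F − F0)/F0 over time. Treat the tag-only controls identically, then compare the groups at around 100 seconds. Keep the dishes away from blue light until the baseline is recorded, and state the threshold in the figure legend.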